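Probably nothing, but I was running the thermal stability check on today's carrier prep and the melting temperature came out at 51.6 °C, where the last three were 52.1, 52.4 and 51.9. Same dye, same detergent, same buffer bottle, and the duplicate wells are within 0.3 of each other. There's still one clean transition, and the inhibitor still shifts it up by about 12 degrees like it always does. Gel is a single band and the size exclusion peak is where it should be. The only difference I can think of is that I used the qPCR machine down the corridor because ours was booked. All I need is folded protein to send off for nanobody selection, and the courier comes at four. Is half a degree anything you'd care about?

No, I wouldn't care about half a degree. Send it.

Your previous three preps already span 0.5 °C, your duplicates differ by up to 0.3 °C, and two qPCR machines can easily disagree by half a degree or more through block calibration and ramp rate. The borrowed instrument is the likeliest explanation, and there's no need to rerun it on yours.

The best evidence is the 12 degree inhibitor shift, because it shows that the carrier is folded well enough to bind its ligand as usual. Together with one clean transition, a single band and the normal size exclusion peak, that's everything I'd want to see before a nanobody selection.

Use the time before four on the packing. Ship it in whichever form you've agreed with the selection team, either on wet ice or as small, snap-frozen aliquots on dry ice if you know it survives a thaw. Include the concentration and full buffer recipe, plus some spare buffer if you have it, and remind them to keep the detergent above its critical micelle concentration in every dilution and wash, along with any lipid you normally add. Say whether the sample contains inhibitor, since that affects which conformation the nanobodies will recognise.

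Keep an aliquot back for testing the binders later, and note which machine you used beside the 51.6 °C in your records.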